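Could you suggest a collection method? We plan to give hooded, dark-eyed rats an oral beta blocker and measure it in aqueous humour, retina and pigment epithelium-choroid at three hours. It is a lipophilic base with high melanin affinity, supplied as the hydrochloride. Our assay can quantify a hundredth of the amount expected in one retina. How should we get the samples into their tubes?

Most people would worry about such tiny samples, but your assay has ample sensitivity.

The harder part is a separation that would benefit from a treatment analysts normally shun. We tend to write off signals as too fragile without asking how much actually remains. Protein chemists do this with ubiquitin linked to cysteine, yet with plenty of material and no reducing agent, enough survives boiling and digestion to identify the site.

Your equivalent is expecting drug to leach into fixative. Avoid fixation on those grounds and you will probably leave pigment on the retina, crediting it with drug that belongs next door. You need quantitative recovery, of course, which no analogy guarantees. As it happens, briefly fixed pigmented eyes separate more cleanly and give about the same concentrations as fresh ones. The evidence is limited and the explanation unknown.

Immediately after euthanasia, draw about 10 µL of aqueous through the cornea with a 30G syringe and freeze it. Then enucleate and fix in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. Remove the front of the eye, quarter the cup, lift the retina and peel the pigmented layer from the sclera. Beta blockers can react with formaldehyde, so before adopting this method, validate recovery in pilot rats against fresh opposite eyes, pooling those three layers on both sides.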